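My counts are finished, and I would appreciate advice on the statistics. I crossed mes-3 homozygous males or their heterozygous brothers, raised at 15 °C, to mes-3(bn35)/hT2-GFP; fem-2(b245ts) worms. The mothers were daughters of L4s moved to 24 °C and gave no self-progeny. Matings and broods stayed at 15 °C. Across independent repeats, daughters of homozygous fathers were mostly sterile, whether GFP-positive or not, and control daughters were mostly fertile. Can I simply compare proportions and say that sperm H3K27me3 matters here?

Counts like yours arise because homozygous mes-3 fathers make sperm without H3K27me3, while their heterozygous brothers mark sperm whichever allele it carries. Offspring can thus have identical genotypes yet differ in the chromatin they inherited.

Such crosses become hard to interpret when someone substitutes another feminizing mutation or temperature schedule and gets fertile broods, because the sterility reportedly depends on mes-3/+; fem-2(ts) mothers. You used those mothers, feminized them at 24 °C, and reared their young at 15 °C. That concern does not apply, and you can proceed with the comparison you proposed.

Calculate sterile daughters divided by daughters scored for every repeat, father type, and offspring genotype. Within each genotype, subtract the control fraction from the unmarked-sperm fraction. Plot the differences from each repeat and give their mean with a confidence interval, treating the independent cross as the replicate. Sterility among the GFP-positive daughters is expected, because a functional zygotic copy offers limited protection.

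You can then say that sperm marking supports fertility in this sensitized background, giving the maternal genotype and temperatures in the same sentence.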